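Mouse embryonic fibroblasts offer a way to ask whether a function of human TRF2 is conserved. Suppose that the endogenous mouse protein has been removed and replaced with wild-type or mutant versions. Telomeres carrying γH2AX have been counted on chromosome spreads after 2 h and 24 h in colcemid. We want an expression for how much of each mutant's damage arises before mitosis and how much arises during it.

Most people would call the 2 h count interphase damage and the subsequent rise mitotic damage. To see what this assumes, write the mutant's excess over wild-type rescue after t hours as

E(t) = I + M(t),

where I is inherited and M(t) arises in mitosis. Then

E(2) = I + M(2), and E(24) − E(2) = M(24) − M(2).

The first estimate is therefore too high by M(2), and the second is too low by the same amount. With the normal lag of about four hours, M(2) is negligible. However, changing one TRF2 residue can apparently shorten the lag, so M(2) could account for all of E(2).

Two measurements cannot fix three unknowns. For each allele, also measure N, the mutant mean minus the wild-type rescue mean in untreated interphase nuclei. Verify that TRF2 removal raises nuclear foci and rescue suppresses them.

If N is near zero while E(2) is positive, infer accelerated mitotic deprotection. If N is positive, inheritance may contribute. Do not substitute N for I, since nuclei and spreads resolve foci differently. Evidence for the shortened lag comes from fixed human fibroblasts, so classify each mouse allele afresh.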